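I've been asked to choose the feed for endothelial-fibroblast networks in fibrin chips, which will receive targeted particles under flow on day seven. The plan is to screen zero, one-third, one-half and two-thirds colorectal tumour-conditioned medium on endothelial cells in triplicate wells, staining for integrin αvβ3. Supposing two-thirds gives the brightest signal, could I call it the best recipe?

I'd be ranking treatment strength by a stand-in for the function I need. Such signals can go on rising while excess drive disorders the product. I remember that light-curable peptides pushed into a gel can polymerise worse than a free-flowing solution, probably because they pack wrongly.

Brightness could mislead me as stiffness does there. It would show that cells respond, but say nothing about connected lumens, and I'd overrate the top dose. In chips, half or more gives extreme shapes and undependable perfusion, and two-thirds often detaches the culture.

So I'll choose on the chip, starting at one-third from 48 hours. I'll include a lower fraction, since the limit rests on qualitative observations of one line. Supplemental VEGF and FGF will come out at 24 hours, as that is where one-third is known to work, with a pilot arm keeping them because labs' results differ. I'll accept a recipe that gives tortuous, widened vessels and consistently carries 70 kDa dextran at 168 hours.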